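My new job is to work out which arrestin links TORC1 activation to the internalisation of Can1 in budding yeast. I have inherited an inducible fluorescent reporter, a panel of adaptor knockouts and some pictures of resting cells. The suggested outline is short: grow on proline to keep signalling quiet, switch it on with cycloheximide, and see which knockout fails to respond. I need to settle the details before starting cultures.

What I need most is a condition in which losing the adaptor actually stops endocytosis. Proline with cycloheximide appears to fail that test, since Can1 goes in without Art1 or Bul1/2. The evidence is sparse and the mechanism unknown, but I can check with a triple knockout.

Do I need a quiet baseline at all? I don't, because cycloheximide pushes TORC1 beyond its activity on ammonium. I will therefore use only 10 mM ammonium sulfate for nitrogen, at pH 6.1, where Σ1278b cells need Bul1/2 to respond. Any other background will need a pilot on both media.

Supplements could mislead me too. Arginine recruits Art1, and lysine and histidine might, so I will omit all three and complement any auxotrophies.

After galactose induction and an hour in 3% glucose, I will give 50 µg/mL cycloheximide for three hours. Then I will ask which knockouts keep their membrane-to-interior intensity ratio at the untreated level.

If I am held to proline, I will add ammonium in place of the drug and use ypt6Δ cells to prevent recycling.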